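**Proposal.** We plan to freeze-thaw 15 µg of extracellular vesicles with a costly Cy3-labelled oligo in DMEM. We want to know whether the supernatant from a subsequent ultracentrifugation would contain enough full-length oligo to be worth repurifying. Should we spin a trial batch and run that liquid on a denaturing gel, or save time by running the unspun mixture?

**Review.** Whenever one fraction is analysed, target that goes elsewhere is missed, and claims about the whole sample suffer. A spin at this scale can leave almost no vesicle-associated oligo signal in the recovered pellet, probably because vesicles are lost. That would undermine an uptake assay.

It may well happen here, but your claim concerns only the supernatant. Stray vesicles or released cargo in that liquid belong to the material you would repurify, and anything stuck to the tube is unavailable anyway.

Choose the first option. Spin as usual, measure the supernatant's volume, and quantify its full-length band against known amounts of fresh oligo.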